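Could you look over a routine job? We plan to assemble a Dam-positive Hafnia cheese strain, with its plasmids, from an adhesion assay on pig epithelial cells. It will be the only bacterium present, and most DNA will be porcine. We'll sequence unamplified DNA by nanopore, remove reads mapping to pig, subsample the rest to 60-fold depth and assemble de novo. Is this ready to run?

My concern is the 60-fold figure, which converts a whole remainder into an amount of one thing. When several sources feed a total, the one you name it after is overestimated, especially if it is a minor contributor. Surface chemists meet this when they take total sulfur as thiol grafted to a thin coating on gold, although much of it can be bound to the metal.

Your total may include unmapped pig repeats and poor reads. Subsampling could then leave too little Hafnia to assemble, while using everything could create tangles and false plasmids. That happens with E. coli in human DNA, though the evidence is narrow and your pairing needs its own check.

Add a positive selection, since missing the pig reference doesn't make a read bacterial. Dam's 6-methyladenine is absent from mammals and readable without a Hafnia genome. Call it during basecalling, treating probabilities above 0.8 as methylated and below 0.2 as unmethylated. For a first pass, retain non-host reads with at least three called Dam sites, no fewer than half methylated. Calculate depth from those bases, and only then subsample. Assemble the unselected remainder alongside, and check any plasmids unique to it against pig repeats.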